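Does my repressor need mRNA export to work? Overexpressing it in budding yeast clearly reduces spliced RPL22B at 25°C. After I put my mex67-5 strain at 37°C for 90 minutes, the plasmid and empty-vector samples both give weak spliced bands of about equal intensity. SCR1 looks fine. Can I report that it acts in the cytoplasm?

Best answer: Not yet. Your weak vector band suggests that the nuclear exosome is degrading the trapped message, which would hide any repression. Repeat in mex67-5 rrp6Δ to protect that RNA. Run a vector-only time course and harvest once old cytoplasmic mRNA has largely gone but the spliced band is still strong, trying about an hour first. Repression is then 1 − (plasmid signal/vector signal), with both normalised to SCR1. This rescue hasn't worked for everyone, so check that losing Rrp6 really brings your control band back before interpreting the comparison.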